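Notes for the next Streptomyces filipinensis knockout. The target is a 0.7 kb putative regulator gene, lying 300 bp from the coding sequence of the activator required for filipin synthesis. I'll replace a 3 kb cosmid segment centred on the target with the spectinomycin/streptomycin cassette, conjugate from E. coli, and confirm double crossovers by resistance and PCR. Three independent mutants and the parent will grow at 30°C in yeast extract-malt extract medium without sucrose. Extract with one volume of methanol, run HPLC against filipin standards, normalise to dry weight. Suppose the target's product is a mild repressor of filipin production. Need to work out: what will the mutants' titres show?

Your resistance and PCR checks could all pass while the mutants give the wrong answer, because they only confirm that the designed segment was replaced. A 3 kb segment centred on a 0.7 kb gene extends about 1.15 kb on each side. The activator's coding sequence begins or ends only 300 bp away, so you would remove the intervening DNA and about 850 bp of that gene, roughly 280 codons.

Depending on orientation, that removes either its promoter and start or a large part of its C-terminal end. Either is very likely to inactivate it. All three independent mutants would share the defect and agree convincingly, and relieving mild repression cannot compensate for losing a required activator.

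Expect little or no filipin from the mutants while the parent produces normally. That would make your repressor look like an essential positive regulator.

Redesign the replacement to stay within the 0.7 kb target, ideally leaving an unmarked in-frame deletion that preserves the intergenic region and avoids cassette effects on the neighbour. Check the other flank too, and complement with the target alone. That mutant should show the modest rise in titre you expect, with complementation bringing it back towards the parental level.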